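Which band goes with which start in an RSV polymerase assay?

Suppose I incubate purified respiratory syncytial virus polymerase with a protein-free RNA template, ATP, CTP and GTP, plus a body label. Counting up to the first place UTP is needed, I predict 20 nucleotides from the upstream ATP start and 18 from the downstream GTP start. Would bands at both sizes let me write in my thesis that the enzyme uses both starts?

No, size cannot establish that. When this enzyme lacks UTP, some downstream transcripts end up at the upstream length and may account for the entire upper band. Read-through of the stop is the favored explanation, but slippage hasn't been excluded.

Mark downstream 5′ ends with γ-32P GTP, avoiding phosphatase, beside a body-labeled reaction with identical nucleotide concentrations. Let the body-label band ratio tell you how long to expose. If the 20-mer stays unlabeled when label would have been visible, claim both starts. Otherwise, upstream initiation remains possible, but write its share as "at most" the apparent value.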